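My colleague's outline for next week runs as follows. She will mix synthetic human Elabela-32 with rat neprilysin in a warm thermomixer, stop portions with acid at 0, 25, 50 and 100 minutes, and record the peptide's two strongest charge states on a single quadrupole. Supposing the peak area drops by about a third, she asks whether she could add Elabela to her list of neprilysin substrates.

That drop would not justify listing it. Elabela-32 oxidizes in this kind of incubation with no detectable cleavage, and the oxidized share can approach half within two hours. The chain remains whole but gains 16 Da per oxygen, so both of her chosen ions would miss it. Oxidation alone could explain the entire loss.

I recommend three changes.

1. She should acquire full scans over m/z 300–1200 at the beginning and end, searching for fragments and for full-length ions displaced by 16/z, where z is the charge.
2. She should record oxidized and unmodified peptide in each portion, add their areas, divide by an internal standard, and express the result relative to time zero.
3. She should inspect that total, because adding areas presumes comparable signal per mole. If it drifts with rising oxidation and no fragments appear, calibration with an oxidized standard is the first thing to try.

Subtracting an enzyme-free tube would work only if it oxidized equally, which she cannot assume. She should list Elabela only if the combined signal declines as fragments accumulate.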